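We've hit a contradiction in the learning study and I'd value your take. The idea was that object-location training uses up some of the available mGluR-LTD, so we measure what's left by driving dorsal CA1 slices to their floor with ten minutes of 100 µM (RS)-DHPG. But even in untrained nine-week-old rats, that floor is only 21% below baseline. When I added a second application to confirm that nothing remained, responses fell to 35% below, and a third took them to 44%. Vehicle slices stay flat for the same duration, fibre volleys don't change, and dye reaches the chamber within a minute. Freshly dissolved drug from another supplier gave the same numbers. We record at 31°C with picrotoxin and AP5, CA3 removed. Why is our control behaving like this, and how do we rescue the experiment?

Your controls are probably fine: 100 µM (RS)-DHPG gives only about half-maximal LTD in adult dorsal CA1. The 21% is the response to one submaximal induction, so further rounds add more. Your checks already argue against rundown, poor delivery and bad drug.

1. Find the real floor in untrained slices. Apply 1 mM for ten minutes, freshly dissolved in ACSF with the pH checked, and confirm in separate slices that 3 mM gives similar LTD. Selectivity that high is uncertain, so check that fibre volleys hold and that combined mGlu1 and mGlu5 antagonists prevent the depression. Then repeat the application, washing for at least 30 minutes and until responses stabilise, and stop when two successive rounds each add less than about three percentage points, with matched vehicle slices. Your steps of 21, 14 and 9 extrapolate to roughly 60% depression.

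2. Run the saturating protocol in trained and control rats, blinded, with animal as the unit. Less total depression after training supports occlusion, whereas less at 100 µM with the same plateau suggests reduced inducibility.

3. Collect input-output curves before DHPG. If training has already depressed these synapses, slopes relative to fibre volley should start lower and converge on a similar floor, which baseline normalisation would hide.

In the pilot, wash for a full hour after the last round to confirm that the extra depression lasts. If millimolar DHPG is impractical, use three fixed rounds of 100 µM and report cumulative LTD. Your existing data remain valid as a measure of the response to a single submaximal induction.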